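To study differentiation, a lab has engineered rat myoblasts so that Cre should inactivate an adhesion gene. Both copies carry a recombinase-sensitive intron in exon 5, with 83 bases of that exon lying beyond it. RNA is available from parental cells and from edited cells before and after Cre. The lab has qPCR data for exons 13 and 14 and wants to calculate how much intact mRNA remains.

The inserted donor has two possible partners. Its own acceptor restores exon 5, whereas exon 6's acceptor removes the final 83 bases. Call the resulting amounts N and S, as percentages of parental mRNA, and assume for now that cassette retention is negligible.

Both products contain exons 13 and 14, so the existing assay gives D = N + S. A normal D therefore cannot establish a normal N.

Only the first product joins those 83 bases to exon 6, so qPCR across that junction gives J = N. Obtain D and J as 100 × 2^(−ΔΔCt), using a reference gene and parental cells. Then J estimates intact message, and D − J roughly estimates skipped message. Retained cassette would also contribute to J, so check by sequencing RT-PCR products from exon 4 to several later exons.

Cre removes the branch point but spares the donor. At an affected locus, J may thus fall somewhat below D beforehand and approach zero afterwards. Losing 83 bases shifts the frame, as any chosen site should ensure, but confirm an early stop and protein loss.

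Published outcomes are inconsistent and skipping's prevalence is unknown, so measure J for each new allele.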